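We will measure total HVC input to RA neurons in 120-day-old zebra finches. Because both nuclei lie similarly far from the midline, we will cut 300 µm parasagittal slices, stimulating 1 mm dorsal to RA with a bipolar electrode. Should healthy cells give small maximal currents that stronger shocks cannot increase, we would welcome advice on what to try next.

This paragraph infers the course of a pathway from its endpoints. Fibers need not travel in the plane that joins their ends, and those that stray out of a section are severed, beyond the reach of any stimulus. A low plateau in healthy RA cells would therefore probably reflect missing HVC axons, which you might mistake for a weak projection.

I would make the cutting plane your first contingency. Straight parasagittal slices reportedly retain fewer of these connections than oblique ones. Bisect the brain and mount each hemisphere, medial face on the slope and dorsal side down, on a ramp of about 26°. That angle has little evidence behind it, so in the first few birds keep one hemisphere flat for comparison. Adopt the tilt if maximal evoked currents rise while single-fiber currents stay similar. Otherwise, check its direction and try nearby angles.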